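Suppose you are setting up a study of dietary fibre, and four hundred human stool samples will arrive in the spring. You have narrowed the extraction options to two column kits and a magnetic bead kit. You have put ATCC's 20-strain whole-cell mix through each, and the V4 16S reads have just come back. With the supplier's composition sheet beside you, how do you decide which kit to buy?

Most of you would buy whichever comes closest to the sheet. But that assumes the mismatch belongs to the kit, and it can belong to the product in the vial. With this mix, Bacillus should be about 6% of reads, yet it can exceed 30% with methods that work well elsewhere. Every other share gets squeezed as a result. Cell walls would have led you to predict too little Bacillus, and the cause of the excess is unknown.

So before deciding, get an independent whole-cell mock, such as Zymo's, and extract both at least twice with each kit. Multiply each organism's cell fraction by its 16S copy number, and rescale those products to sum to one. Then divide observed by expected, genus by genus. Within about threefold is reasonable.

Now look at the pattern. Does one kit fail both mocks while its rivals pass? Suspect that kit. Do all three severely distort one mock in the same way and recover the other? Report the distorted mock, leave it out of the ranking, and never adjust lysis to match its label. The evidence here is limited, so check another lot if you can.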